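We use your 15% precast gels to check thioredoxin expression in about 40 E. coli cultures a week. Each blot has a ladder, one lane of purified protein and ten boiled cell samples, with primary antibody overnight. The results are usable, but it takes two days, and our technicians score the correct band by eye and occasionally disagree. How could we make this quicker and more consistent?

I'd switch to a dot blot, provided your westerns show one clean band and an empty vector control gives little signal. All 40 cultures fit on one membrane in duplicate, it takes about four hours, and there is no band to choose.

Adjust the cultures to equal OD600, boil in buffer with 1% SDS but no dye, spin, and dilute at least tenfold. Spot 2 µL onto nitrocellulose beside a twofold series of purified thioredoxin in control lysate. Let it dry, block for 30 minutes, and use primary for an hour at room temperature and secondary for 45 minutes. Measure unsaturated images with a fixed grid and set a numerical pass mark. E. coli makes its own thioredoxin, so subtract the empty vector signal. Run one week's samples both ways before switching.

If expression is strong, a rapid Coomassie stain of your present gels is simpler still, taking about two hours and retaining the size information.

If you need westerns because of cross-reacting bands or truncation, the one hour primary should get you down to a day, perhaps with twice the antibody concentration. Mix the purified standard into control lysate there too, since small proteins can migrate differently in crude samples, and have everyone measure at that position.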